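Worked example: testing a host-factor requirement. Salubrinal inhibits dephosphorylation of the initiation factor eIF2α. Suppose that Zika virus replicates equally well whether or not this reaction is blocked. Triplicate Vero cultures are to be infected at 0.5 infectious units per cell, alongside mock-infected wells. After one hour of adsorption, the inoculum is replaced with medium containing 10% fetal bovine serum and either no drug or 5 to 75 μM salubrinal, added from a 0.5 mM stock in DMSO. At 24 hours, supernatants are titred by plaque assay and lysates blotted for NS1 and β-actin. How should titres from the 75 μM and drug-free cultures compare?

Your titre depends on cells surviving to make virus and on that virus staying infectious until it is plated, so start with what goes into the well. Reaching 75 μM from a 0.5 mM stock is a dilution of only 6.7-fold, which makes the medium 15% DMSO by volume. Even the 5 μM wells receive 1%. The drug-free wells, as described, receive none.

Vero cells generally tolerate about 0.5 to 1% DMSO for a day, whereas 15% is roughly 2 M and causes severe osmotic and membrane damage at 37 °C. Adsorption will be equal because it precedes treatment, but the treated cells will round up, detach and largely die during the period when they should be producing progeny. Any effect of the solvent on released virions, or on the plaque monolayer at low dilutions, would be secondary to that loss.

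Salubrinal itself could also be toxic, since sustained eIF2α phosphorylation suppresses translation. However, cultured cells commonly tolerate tens of micromolar for a day, and any modest loss from the drug would be dwarfed by the solvent's effect. The blot should show little NS1 and reduced β-actin recovery, although loading equal protein could disguise some of the cell loss.

Expect titres at 75 μM to be far below the drug-free titres, probably by orders of magnitude and perhaps down to residual inoculum, even though the virus is indifferent to eIF2α dephosphorylation. The rising DMSO across the series could produce a convincing but false dose response. Use a stock of about 50 mM, giving 0.15% DMSO at the top dose, match that solvent level in every well, and check viability in treated uninfected cells. Under those conditions, and at non-toxic doses, your premise predicts similar titres.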